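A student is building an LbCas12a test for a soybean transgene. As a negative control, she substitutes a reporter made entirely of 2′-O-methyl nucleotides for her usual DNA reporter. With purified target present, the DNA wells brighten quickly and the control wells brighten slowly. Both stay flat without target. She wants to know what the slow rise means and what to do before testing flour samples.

**1. Most people would first replace the reagents, suspecting contamination. Will that help?**

It probably will not. Target activates LbCas12a, which can cut reporters fully modified with either 2′-O-methyl or phosphorothioate. Clean reagents would therefore give the same slow rise.

**2. Which control should she order?**

She needs locked nucleic acid (LNA) at every position. Leaving some positions as DNA merely slows or redirects cutting, and a poor layout can lose about half its strands in a couple of hours.

**3. How can she tell whether it works?**

She must test it, because the evidence is thin and differs between labs. She should incubate 200 nM reporter at 37 °C with 50 nM each of enzyme and guide, running longer than her assay. Readings with 20 nM target (F) and without it (F0) give the cleaved fraction, (F − F0)/(Fmax − F0), where Fmax is equimolar, identically labeled DNA digested completely. This should remain indistinguishable from zero while plain DNA climbs. A denaturing gel time course should show only full-length reporter.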